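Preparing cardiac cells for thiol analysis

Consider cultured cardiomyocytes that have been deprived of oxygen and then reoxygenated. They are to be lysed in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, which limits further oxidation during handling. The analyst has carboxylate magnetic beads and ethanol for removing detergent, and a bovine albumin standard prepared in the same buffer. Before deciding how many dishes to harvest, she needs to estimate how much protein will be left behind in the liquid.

Denatured protein collects efficiently on carboxylate beads when ethanol is added, even from a detergent buffer at pH 6.0. In this procedure, called SP3, expect less than a tenth of pure albumin to remain unbound. Lysates also bind well and should be loaded without pH adjustment, although protocols commonly specify pH 7 or above.

Arguing from albumin's native tolerance of ethanol, or from repulsion between negative beads and SDS-coated protein, can exaggerate the loss severalfold. Ethanol probably weakens detergent binding and aggregates the unfolded chains, while concentrated buffer screens their charges.

The procedure has five stages.

1. Lyse with 100 mM N-ethylmaleimide, leaving it out of total-thiol controls. It has little effect on yield. Shear the DNA, which hinders binding, and incubate for 30 minutes at 55 °C.
2. Mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes.
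3. Add 400 µl of absolute ethanol, shake for five minutes and place on the magnet for two. Retain the supernatant.
4. Wash the beads twice with 80% ethanol.
5. Digest on the beads in 50 mM HEPES, pH 7.7, using trypsin and Lys-C each at 1:100 by mass. Collect the peptides, elute again and pool.

Calculate the unbound fraction by multiplying supernatant concentration by supernatant volume and dividing by input mass. Because this liquid is dilute and contains detergent and ethanol, use matrix-matched standards or a gel. A loss well beyond 10–20% calls first for checks of assay background, ethanol fraction, bead amount and DNA shearing. Peptide yield is a separate quantity, and later losses can bring it to about half in a sound preparation.

The supporting evidence is limited to albumin and mammalian lysates, and the mechanism is unproven. More acidic buffers, very dilute samples and unusual proteins require a pilot.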